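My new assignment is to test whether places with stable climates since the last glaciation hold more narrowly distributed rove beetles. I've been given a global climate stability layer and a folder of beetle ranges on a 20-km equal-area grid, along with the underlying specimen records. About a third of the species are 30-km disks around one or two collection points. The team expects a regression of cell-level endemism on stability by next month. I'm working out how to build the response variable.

The regression can only be as good as the endemism score, and my reflex of summing 1/A would partly score where beetle collectors have been. A single disk covers 2,827 km², so its species would count about 70 times as much per cell as one covering 200,000 km², even though it might really be just as widespread. If collectors favored supposed refugia, I could get a convincing stability effect from their travel habits.

Raising the smallest areas to two disks would only halve that ratio. I need damping on the scale of plausible true ranges.

First, I'll keep all species and use w = 1/(A + c), with A the range area and c = 60,000 km². That is roughly twenty disks, and it brings the ratio down to about four. I'll sum weights per cell and mark the top 10% of land as centers.

Second, I'll redraw the map at 0, 5,000, 15,000, 30,000 and 120,000 km². Nudging a small constant up and down would tell me little, as every version could contain the same false peaks.

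Third, before looking at stability, I'll settle on the smallest c where lone disks mostly fade and small, thoroughly documented centers survive. Going too high would leave me analyzing species richness. The 60,000 figure has never been calibrated against true ranges, and flightless lineages might warrant less, so this inspection matters.

Fourth, I'll compare the scores with smoothed record density. To gauge leftover bias, I'll fit a random forest of log rarity on density, climate, elevation, realm and vertebrate rarity, tune it by spatial cross-validation, and predict with density at its maximum everywhere. Any new centers are only suggestions for fieldwork.

Finally, I'll run the stability regression on the damped scores, allowing for record density and spatial autocorrelation, and report which centers and conclusions depend on c.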